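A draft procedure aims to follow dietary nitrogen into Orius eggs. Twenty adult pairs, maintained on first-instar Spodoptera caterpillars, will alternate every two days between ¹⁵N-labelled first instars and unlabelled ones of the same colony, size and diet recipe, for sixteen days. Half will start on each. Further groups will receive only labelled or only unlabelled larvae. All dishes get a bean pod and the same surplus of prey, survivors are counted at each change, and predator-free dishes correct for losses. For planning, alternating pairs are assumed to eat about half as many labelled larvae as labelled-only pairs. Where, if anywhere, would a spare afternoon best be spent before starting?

Sixteen days of two-day periods gives eight periods, four on labelled prey for every alternating pair. Halving the labelled-only intake is valid when time is divided equally and feeding proceeds at the same rate on both foods. That reasoning fails in many alternating-diet designs because the foods differ in quality or ease of capture, so predators eat little of one and compensate on the other.

Here both foods are first instars of the same colony, size and diet recipe, and the predators are already maintained on that prey. Substituting ¹⁵N is not expected to change palatability or nutritional value appreciably. There is therefore no evident basis for preference, compensation or a learning period. Equal surpluses keep supply from limiting intake, and the bean pod offers the same moisture, plant food and laying site in every group.

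Appetite may change with age and egg production, which would bias the total if labelled prey always came first. Starting half the pairs on each food balances that trend. Caterpillars that die or eat one another could be mistaken for predation, but the predator-free dishes estimate those losses. Orius may also kill prey without fully draining them, although this should occur similarly across treatments and so leave the expected proportion intact.

Nitrogen stored during a labelled period will enter eggs laid during an unlabelled one, so egg enrichment need not switch cleanly or equal half the labelled-only value at any moment. That lag is part of what the experiment measures, and it does not affect a planning assumption about larvae eaten. The two constant diets supply the background and the continuously labelled comparison.

Finally, survivor counts at every change will give the actual intake, so a modest departure from one half would be measured and absorbed by the prey surplus. An afternoon's feeding trial would provide a noisier estimate of the same quantity. No part of the draft needs the spare afternoon, and the experiment can start as written.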